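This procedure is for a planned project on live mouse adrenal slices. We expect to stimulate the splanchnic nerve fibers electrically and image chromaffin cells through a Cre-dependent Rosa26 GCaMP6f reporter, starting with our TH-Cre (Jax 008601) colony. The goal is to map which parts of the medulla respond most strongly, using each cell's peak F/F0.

TH-Cre labeling is already patchy in adrenal sections. In short-term cultures given DMPP, barely fluorescent cells also show seven- to eightfold smaller F/F0 than bright cells, with similar kinetics. That link is not established for live slices or nerve stimulation, so start with these precautions and check it in your own tissue.

1. Breed Sox10-Cre (Jax 25807) for the main experiments. This step matters most, because it labels essentially all chromaffin cells, whereas gaps in TH-Cre coverage could look like silent regions. In culture, it also gives consistently large responses.
2. Immunostain for GFP and tyrosine hydroxylase. Sox10-Cre also labels the glia in slices, so you need to confirm which cells are chromaffin cells, as well as their coverage.
3. Record resting fluorescence at identical settings and comparable depths, then plot peak F/F0 against it. This shows whether dimness and small ratios go together in your preparation. Normalization cancels expression only when the indicator dominates the baseline, and subtracting cell-free background does not remove a cell's autofluorescence.
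4. Divide any TH-Cre recordings into high and low basal fluorescence groups. Report counts, amplitudes and kinetics for each, since a pooled map would hide any dependence on brightness.
5. If an apparently weak region contains dim cells, check their indicator level. Record dim and bright cells in the same slice, then apply ionomycin with high calcium until the signal plateaus. Subtract the signal of reporter-negative cells from all values, and divide each evoked peak by that cell's maximum.
6. Read a much lower maximum with a similar evoked fraction as evidence for weak expression. The test is needed because dim cells could instead have lower resting calcium and a smaller rise.
7. Build the final map from identified Sox10-Cre chromaffin cells, and call a dim region weakly responsive only after checking its indicator.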